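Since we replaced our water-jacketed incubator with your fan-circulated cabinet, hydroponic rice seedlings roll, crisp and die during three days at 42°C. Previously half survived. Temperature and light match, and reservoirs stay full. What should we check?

The likeliest cause is drying by the fan. Moving, dry air at 42°C pulls water from leaves faster than roots can supply it, even with full reservoirs.

1. Measure humidity at leaf height during a run. Even 65% can dry seedlings out over three days at 42°C. Match the old incubator's humidity if known, or start near saturation and adjust down, using humidity control if fitted, or wide water pans and reduced fresh-air intake.
2. Check for fluttering leaves or worse damage near the outlet. Lower the fan speed if adjustable, or add a baffle, keeping vents clear.
3. Log the solution temperature, since forced air can warm it faster. If it does, ramp up over about two hours.

For a quick test, run one tub under a loose clear lid beside an open one. If the covered seedlings stay flat, drying is confirmed. Keep using lids if necessary, and recalibrate exposure time to 50% survival.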